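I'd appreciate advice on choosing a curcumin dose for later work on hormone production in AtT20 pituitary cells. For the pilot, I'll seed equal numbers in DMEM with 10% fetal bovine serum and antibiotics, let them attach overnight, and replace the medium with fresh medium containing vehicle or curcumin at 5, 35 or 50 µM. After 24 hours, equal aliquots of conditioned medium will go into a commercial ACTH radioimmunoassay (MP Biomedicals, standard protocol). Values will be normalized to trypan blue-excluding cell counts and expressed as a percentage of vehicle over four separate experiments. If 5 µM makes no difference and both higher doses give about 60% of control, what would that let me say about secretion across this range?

The measurement is immunoreactive ACTH accumulated over 24 hours, divided by the viable cells remaining. Curcumin is coloured and fluorescent, which makes assay interference worth considering, but a radioimmunoassay counts radioactivity and is unaffected by either property. In a competitive format, a falsely low result would require more tracer in the bound fraction, whereas simple disruption of antibody binding would read high. With curcumin largely bound to serum protein, an artefact of 40% is unlikely.

Toxicity is more relevant, since 35 to 50 µM can slow growth or initiate apoptosis. Normalizing to viable counts accounts for most of the effect of having fewer cells. Because an endpoint count overstates the average population most in the faster-growing vehicle wells, the remaining error tends to raise the treated percentage, as does ACTH leaking from dead cells. Neither readily creates the decrease. Trypan blue does count stressed and early apoptotic cells as viable, however, so a real fall in output need not reflect a selective action on the hormone pathway.

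The result would support the conclusion that curcumin reduces net 24-hour ACTH secretion per viable cell by about 40% at nominal doses of 35 and 50 µM, with no detectable effect at 5 µM. The effect becomes detectable somewhere above 5 and at or below 35 µM, and 50 µM adds no evident benefit. That is compatible with a plateau, although two closely spaced doses cannot establish one or define an IC50. Of the doses tested, 35 µM is the sensible one to carry forward, provided the counts show good viability, and adding 10 and 20 µM would locate the onset. Cellular ACTH and Pomc mRNA in the later work would help distinguish reduced production from reduced release.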